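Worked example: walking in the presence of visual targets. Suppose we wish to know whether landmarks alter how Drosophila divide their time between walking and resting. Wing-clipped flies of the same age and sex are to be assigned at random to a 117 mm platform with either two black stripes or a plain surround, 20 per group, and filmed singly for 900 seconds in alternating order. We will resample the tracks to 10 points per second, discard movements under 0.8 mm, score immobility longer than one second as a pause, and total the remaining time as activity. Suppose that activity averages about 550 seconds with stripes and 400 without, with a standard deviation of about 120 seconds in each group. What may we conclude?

We may conclude that the stripes increase the time flies spend active, by about 150 seconds, from 44% to 61% of the recording.

The standard error of the difference is 120 × √(2/20), or about 38 seconds. This gives t ≈ 4.0 on 38 degrees of freedom, p < 0.001, and a 95% confidence interval of roughly 75–225 seconds. Random assignment and alternating order allow us to attribute the difference to the surround.

Might the arbitrary one-second rule be responsible? Moving that boundary can readily change the number of bouts, but it changes total activity only by the duration of the brief stops that are reclassified. To account for 150 seconds, each fly with stripes would need well over a hundred extra stops of about a second falling on the active side of the boundary. The rule is the same for both groups, and long rests count as rest under any sensible cutoff, so this is an unlikely explanation. The landmarks shift the flies' time from resting towards walking.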